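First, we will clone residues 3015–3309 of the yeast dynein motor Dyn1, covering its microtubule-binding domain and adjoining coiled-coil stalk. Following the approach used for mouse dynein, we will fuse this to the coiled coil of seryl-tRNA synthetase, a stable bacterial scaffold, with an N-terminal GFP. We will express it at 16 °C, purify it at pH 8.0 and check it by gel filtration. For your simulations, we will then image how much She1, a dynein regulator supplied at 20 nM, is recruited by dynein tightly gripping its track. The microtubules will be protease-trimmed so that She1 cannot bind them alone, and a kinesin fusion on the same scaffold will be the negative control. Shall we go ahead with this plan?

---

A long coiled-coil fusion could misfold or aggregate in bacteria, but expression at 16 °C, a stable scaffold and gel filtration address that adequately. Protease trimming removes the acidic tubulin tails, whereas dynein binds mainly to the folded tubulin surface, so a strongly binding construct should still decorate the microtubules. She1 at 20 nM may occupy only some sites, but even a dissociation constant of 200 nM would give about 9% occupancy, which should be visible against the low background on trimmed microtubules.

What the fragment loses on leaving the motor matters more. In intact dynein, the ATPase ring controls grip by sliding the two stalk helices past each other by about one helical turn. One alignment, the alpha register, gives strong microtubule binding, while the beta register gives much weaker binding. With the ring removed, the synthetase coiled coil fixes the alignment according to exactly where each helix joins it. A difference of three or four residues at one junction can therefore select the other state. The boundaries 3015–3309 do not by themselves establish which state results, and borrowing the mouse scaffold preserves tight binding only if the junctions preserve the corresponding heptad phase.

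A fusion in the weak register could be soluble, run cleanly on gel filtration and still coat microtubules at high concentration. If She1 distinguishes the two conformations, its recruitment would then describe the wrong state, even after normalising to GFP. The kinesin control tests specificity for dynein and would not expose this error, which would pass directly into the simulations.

Which state, then, does this particular fragment adopt? Nothing in the plan reveals that, and the answer comes only from experimental findings on the yeast proteins. Fused at 3015–3309, the domain behaves as the weak register, binding microtubules roughly ten times less tightly than a strong construct and potentially understating She1 recruitment. Removing four residues to begin at 3019 restores the alpha alignment, yet full grip still requires a disulfide between introduced cysteines, K3077C and A3250C. A simpler route dispenses with the native stalk and lets the synthetase's helices hold the globular domain directly.

We should not clone the fusion as proposed. Graft Dyn1 3097–3220 straight onto the synthetase coiled coil and keep the remaining steps. Before adding She1, use the GFP signal to check for a microtubule dissociation constant around 1 µM, and confirm the recruitment with nucleotide-free whole motor before it enters the simulations. This should represent tightly bound dynein, although the evidence for the graft's conformation is thin and rests on affinity.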